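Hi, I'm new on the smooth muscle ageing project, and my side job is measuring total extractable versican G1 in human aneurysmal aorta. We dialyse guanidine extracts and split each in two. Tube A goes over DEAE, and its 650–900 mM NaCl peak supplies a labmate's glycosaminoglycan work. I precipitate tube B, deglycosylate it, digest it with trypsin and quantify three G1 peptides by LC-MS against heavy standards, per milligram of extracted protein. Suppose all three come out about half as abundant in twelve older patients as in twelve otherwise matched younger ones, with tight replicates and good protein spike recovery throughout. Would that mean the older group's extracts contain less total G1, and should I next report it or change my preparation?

We should ask what could halve three peptides while leaving the amount of G1 unchanged. The strongest candidate is greater versican cleavage in older aortas. That separates G1 from the region carrying the chondroitin sulfate chains, so the freed domain would largely miss a high-salt DEAE peak, and cleavage would look like loss. But only tube A goes over that column. We measure tube B, which contains both intact versican and free G1, and the domain is large enough to stay inside ordinary dialysis tubing.

Could the older samples lose more during precipitation, or digest less completely? Heavy peptides alone wouldn't settle that, since they mainly correct for what happens in the instrument. Good protein spike recovery in both groups does address it. A spike never mimics native material perfectly, but we have no sign of the twofold selective loss this explanation needs.

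Older proteins also accumulate deamidation, oxidation and glycation, which can shift a peptide's mass or block trypsin. That would worry us with a single peptide. These changes depend on sequence, however, so three peptides falling by the same proportion fit much better with there being less of the domain.

That leaves what we are comparing. Cross-linking might hold more G1 back in older tissue, but the extracts would then still contain less, and your claim concerns the extracts. Likewise, more of other proteins would lower G1 per milligram, which is a real difference in the quantity you set out to measure. Neither undermines a result stated in those units.

Yes, I would be fairly confident in that reading, and would report it without changing the preparation. Say that guanidine extracts of aneurysmal aorta from the older patients contain about half as much total versican G1 per milligram of extracted protein as those from the younger patients.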